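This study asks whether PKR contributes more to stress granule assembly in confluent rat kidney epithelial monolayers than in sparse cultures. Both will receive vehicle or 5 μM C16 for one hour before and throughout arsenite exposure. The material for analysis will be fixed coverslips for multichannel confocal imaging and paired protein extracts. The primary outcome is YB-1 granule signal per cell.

We will measure protein relocation before assigning any effect to PKR. Although arsenite works mainly through HRI, this C16 regimen can largely prevent granules without weakening eIF2α phosphorylation. Like actinomycin D, it shifts HuR and TIA-1 into the cytoplasm.

At each density, with and without stress, we will calculate mean nuclear HuR ÷ mean cytoplasmic HuR per cell and blot phospho-eIF2α. If granule loss accompanies ratios below vehicle and sustained phosphorylation, attributing it to PKR will require genetic depletion. Relocation will be reported as a correlate, since causation is unproven.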